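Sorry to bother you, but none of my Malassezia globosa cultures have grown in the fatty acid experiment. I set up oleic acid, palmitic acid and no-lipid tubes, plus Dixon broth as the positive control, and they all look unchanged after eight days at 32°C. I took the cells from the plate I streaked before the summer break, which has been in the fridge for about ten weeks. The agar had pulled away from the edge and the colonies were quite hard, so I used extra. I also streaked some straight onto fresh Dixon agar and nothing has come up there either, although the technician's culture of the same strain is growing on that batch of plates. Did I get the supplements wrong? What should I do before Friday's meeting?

Your supplements are probably fine. The inoculum almost certainly died, since it also failed on Dixon agar that supports the technician's culture. Malassezia survives refrigeration and drying poorly.

Ask the technician for a fresh plate today, then restreak it and start a Dixon broth culture at 32°C. Expect growth in three to five days. If only the plate grows, remake the broth.

Once it is growing, wash the cells twice and repeat all four conditions at a starting OD600 of about 0.1. Subculture weekly, and freeze stocks in 20% glycerol at −80°C.

The repeat probably won't finish by Friday, so bring a photo of your plate beside the technician's. Explain that the positive control failed, the fatty acids remain untested, and you have restarted with fresh cells.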